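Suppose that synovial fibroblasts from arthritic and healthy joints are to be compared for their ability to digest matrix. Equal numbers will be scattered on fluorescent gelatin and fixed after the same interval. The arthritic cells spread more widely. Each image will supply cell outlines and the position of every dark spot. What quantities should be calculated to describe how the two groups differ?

Start with a field of area F, holding N cells that cover area C. Of these cells, D have spots beneath them, U in total. Another O spots lie outside.

Only degrading cells contribute to U. Their frequency is 100 × D ÷ N, and their local activity is U ÷ D.

Outside spots can be seen only in uncovered gelatin, which shrinks as cells spread. Distant activity is therefore O ÷ (F − C). Coating flaws also contribute to O, so measure spots per area on a coverslip without cells.

Nothing forces U and O to change together. U alone omits O, while U + O conceals which changed. In one mouse melanoma line, distant activity can change far more than local activity; for fibroblasts, this needs checking.

A fixed image also cannot show whether an outside spot is a footprint or the work of released protease. Proposing secretion therefore requires tracking cells on the same gelatin and testing conditioned medium first.

If distant activity exceeds the blank, report all three quantities. Otherwise, use the two under-cell measures.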